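**Timing survival assays**

An assay stopped before a process has had time to show will report that the process is missing.

The drug illudin S hampers DNA copying in damage-sensitive cells, but the slowdown builds for hours after washout, probably because the compound must first be activated. Measured straight after treatment, a sensitive mutant looks almost normal. A three-hour gap exposes its defect.

Weakened versions of bacteria-bursting enzymes can sit through a long lag before rapidly clearing a cell suspension. A recording just long enough for the normal enzyme shows a flat line. These cases share no known mechanism, only a measurement made ahead of the event.

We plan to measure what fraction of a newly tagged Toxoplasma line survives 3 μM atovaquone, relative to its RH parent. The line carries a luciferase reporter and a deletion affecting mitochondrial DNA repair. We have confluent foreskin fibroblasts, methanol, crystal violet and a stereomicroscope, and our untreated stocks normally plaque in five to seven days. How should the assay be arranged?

The awaited event here is a visible hole in the monolayer. Using the stocks' schedule could give the equivalent of the enzyme's flat line, making survival look lower than it is. Do not copy the illudin washout, however, because removing atovaquone would measure recovery after exposure, a different property.

Repair mutants can stay alive in continuous atovaquone while growing too slowly to plaque within a week. Day 12 is a starting point drawn from one lineage.

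1. Add about 500 tachyzoites per well and allow 4–5 hours for invasion.
2. Aspirate, add drug or solvent, and leave it on.
3. Fix separate solvent plates at days 5–7.
4. Examine treated spares on days 5 and 7. Clusters of healthy vacuoles indicate survivors that need longer.
5. Fix both treated strains at about day 12, and divide each count by its own solvent count.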